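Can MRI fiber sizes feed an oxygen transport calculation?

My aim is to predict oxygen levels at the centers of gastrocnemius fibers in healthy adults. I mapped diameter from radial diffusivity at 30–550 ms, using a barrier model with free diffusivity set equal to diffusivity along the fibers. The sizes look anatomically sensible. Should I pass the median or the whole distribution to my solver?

Refit before using either. Your free diffusivity D0 is probably too high, which shrinks fibers and makes their centers seem better oxygenated. Sensible sizes offer no reassurance, since random parameters also produce them.

Estimate D0 from unconstrained fits to region-averaged radial diffusivity. Find its cohort ratio to mean axial diffusivity above 50 ms, probably about 0.9, and scale each person's axial mean accordingly. Remap with the membrane time scale bounded around the regional estimates. Absolute sizes remain uncertain, so carry refits at D0 ±10% through your solver.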